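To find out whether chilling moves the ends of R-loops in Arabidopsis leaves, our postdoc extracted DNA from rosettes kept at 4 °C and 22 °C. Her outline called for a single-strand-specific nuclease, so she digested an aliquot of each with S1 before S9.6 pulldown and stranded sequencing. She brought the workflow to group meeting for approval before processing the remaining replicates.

The enzyme needs changing before she continues. S1 can itself move apparent boundaries and distort strand-specific profiles, which undermines the very coordinates she wants to compare. Mung bean nuclease is the better choice because hybrids largely withstand it while it clears the displaced strand and cleaves the junctions. She should redo both temperature groups, giving each sample 5 U in a 100 µl overnight reaction at 37 °C. After phenol-chloroform extraction and sonication to around 250 bp, she can repeat the pulldown, sequence single-stranded DNA libraries, and compare where read starts accumulate.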